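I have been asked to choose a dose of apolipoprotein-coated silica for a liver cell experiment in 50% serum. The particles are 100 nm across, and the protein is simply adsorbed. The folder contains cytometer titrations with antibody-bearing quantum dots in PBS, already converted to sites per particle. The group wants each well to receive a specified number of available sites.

Dividing by the PBS count could leave me ten- to twentyfold short. Even target-depleted serum tends to leave only 5–20% of the labelling signal. That range is thinly supported, so I will compare saturation plateaus in PBS and depleted serum, unwashed, concentrating the particles until many share each event and scatter clears background. Staining after washing serum away will test protein retention, while adding serum after staining will test optical interference. Once I have excluded leftover free target, I will divide the requested sites by the serum count, without assuming that antibody access guarantees uptake.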